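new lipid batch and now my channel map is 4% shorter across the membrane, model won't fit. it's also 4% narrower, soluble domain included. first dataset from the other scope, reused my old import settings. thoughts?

It's almost certainly the pixel size carried over in your old import settings. Lipids can change the membrane region, but they wouldn't shrink the soluble domain by the same amount in every direction. A map that's 4% too small means the true pixel size is about 4% larger than the one you entered, so divide your value by 0.96.

To check, open the map in ChimeraX and rigidly fit a trusted model, ideally a crystal structure of the soluble domain. Change the voxel size in 0.5% steps, refitting each time, and find the correlation peak. If one value makes the whole channel fit, you have your answer. Compare it with the facility's calibrated pixel size for that magnification and detector, since the nominal value can itself be off by a few percent.

Then correct the processing:

- Check the other inherited settings, including voltage, Cs, dose per frame, gain reference and orientation, detector MTF, and any binning or EER sampling.
- The cleanest fix is to reimport and rerun motion correction and CTF estimation, then extract and refine again. You can keep your good picks, since their pixel coordinates don't change at the same binning. Rescale your reference and remake the masks.
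- If you're far along in RELION, you can instead enter the calibrated pixel size in postprocessing. That's usually adequate at modest resolution, but the CTF was fitted at the wrong scale, so with an error this large I'd reprocess for the final map.

Expect the reported resolution to get about 4% worse from rescaling alone, although the corrected CTF may win some back. Discard any model you refined into the shrunken map, and sort out the calibration before merging data from the two scopes.

If a small directional mismatch remains throughout the protein, refine anisotropic magnification. The lipid batch only deserves a look if the soluble domain fits after correction and the membrane region still doesn't.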